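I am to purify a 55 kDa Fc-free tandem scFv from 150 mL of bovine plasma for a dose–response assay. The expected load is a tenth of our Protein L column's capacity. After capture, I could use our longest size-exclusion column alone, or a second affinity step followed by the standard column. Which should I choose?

Overloading would be most people's concern, but I have tenfold spare capacity.

What bothers me is trusting size to catch whatever a selective binder gets wrong. A wrong molecule of the right size passes both tests. The amyloid antibody 6E10 can produce a band resembling an amyloid oligomer in mice with no human amyloid, possibly by binding tau.

My impostor would be bovine kappa chains, around 50 kDa, which I can't count on extra column length to resolve. I would overstate every dose and underrate potency.

I'll take the second route, using Protein G. Protein L can carry over bovine IgG and albumin–product complexes too, despite the charts. Protein G should hold the IgG while my Fc-free fragment runs through. Kappa needs separate attention, so after sizing I'll silver-stain 500 ng per fraction on nonreducing 8% gels and pool those with the least 50 kDa material.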